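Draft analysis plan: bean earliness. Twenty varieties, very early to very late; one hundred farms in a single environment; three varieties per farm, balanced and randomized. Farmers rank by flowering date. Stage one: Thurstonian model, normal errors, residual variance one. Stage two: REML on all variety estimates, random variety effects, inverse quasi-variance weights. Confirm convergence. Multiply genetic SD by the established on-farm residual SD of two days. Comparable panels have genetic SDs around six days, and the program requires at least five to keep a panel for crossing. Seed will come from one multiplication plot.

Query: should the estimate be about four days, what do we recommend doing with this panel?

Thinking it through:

Four days falls below the requirement, so the recommendation depends on whether this analysis could return four when the truth is six. A common seed source and a single environment make seed quality and environmental interaction minor concerns. Vigorous varieties might shade their neighbours, but randomization spreads that effect, and it is unlikely to erase a third of the spread in flowering.

The more serious issue is what varieties this different do to a ranking. A genetic SD of six days is three times the residual SD, so most trios will be ordered almost without error. Yet a Thurstonian model learns distances from how often orders reverse. Each variety appears on only fifteen farms, and a very early one may well come first on all of them. The data then show that it is early while barely limiting how early.

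Such estimates can run outward in stage one, which might suggest an inflated variance. However, they also acquire very large quasi-variances, so stage two gives the least weight to the varieties that contribute most to the true spread. REML treats those uncertainties as known and unrelated to the variety effects, and the genetic variance is then determined largely by the middle of the panel. Underestimation is a substantial risk. Reported convergence does not exclude it, because an optimizer can stop on a nearly flat likelihood, and multiplying by a correct residual SD merely carries the bias into days.

An estimate of four could therefore plausibly come from a panel that meets the requirement, although it does not prove that this one does. The recommendation is to keep the panel provisionally and not reject it on these rankings. Record actual flowering dates for all twenty varieties in a small replicated trial in the same environment, and apply the five-day rule to the genetic SD estimated from those dates.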